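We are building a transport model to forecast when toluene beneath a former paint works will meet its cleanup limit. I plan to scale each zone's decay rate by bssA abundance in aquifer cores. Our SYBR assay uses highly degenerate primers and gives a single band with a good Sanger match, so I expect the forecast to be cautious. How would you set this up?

Degenerate primers combined with SYBR mean that unrelated aquifer genes may be counted too, making your forecast optimistic. One band and a matching read can conceal many rare products of similar length. Before modelling, assay uncontaminated cores and deep-sequence products from those and from high and low zones. Identify reads against a general database, then multiply counts by each sample's bssA fraction as a sensitivity check. If fractions are low or zones fall to background, redesign the primers. Even confirmed genes show only potential, so calibrate rates against measured toluene loss.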